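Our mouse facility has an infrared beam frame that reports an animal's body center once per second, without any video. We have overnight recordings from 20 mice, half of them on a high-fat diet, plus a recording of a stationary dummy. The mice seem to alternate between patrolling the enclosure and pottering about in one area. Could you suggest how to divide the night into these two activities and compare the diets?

Most people would first fit a Gaussian hidden Markov model to log speed and turning angle. However, one jump or misread beam can then outweigh many ordinary readings and force a false switch. Angles are also unreliable when a mouse barely moves. I would proceed as follows.

1. Flag a reversal when successive velocities satisfy v₁·v₂ < 0. Calculate acceleration as |v₂−v₁|/Δt, using |v₂+v₁|/Δt at reversals.
2. Convert speed and acceleration to asinh(value/noise). Estimate noise from the dummy, or from the beam resolution if its readings never change.
3. Most importantly, give the hidden Markov model Student's t emissions with five degrees of freedom, so extreme readings count for little. Give each state a reversal probability too.
4. Iterate forward-backward fitting with one pooled covariance and switching fixed at Δt/τ, trying τ = 300 s. Release both constraints for one final pass.

The Gaussian failure was described in worm tracking, so check your instrument by refitting time-shuffled features, which should nearly abolish switching. Vary τ, compare diets using common state definitions, and also fit each mouse separately.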